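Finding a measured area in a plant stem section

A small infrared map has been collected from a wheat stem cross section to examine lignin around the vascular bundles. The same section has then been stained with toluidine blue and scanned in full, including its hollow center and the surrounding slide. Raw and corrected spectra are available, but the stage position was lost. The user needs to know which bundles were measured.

Data like these arise when a slow instrument samples one small field and a fast scanner records everything, including a great deal of bare slide. That empty area matters. Mutual information (MI) between clustered images rewards any predictable pairing, even cell wall on glass, so the best score may fall at the wrong part of the rim or cavity. Giving background its own class leaves that reward intact. The score itself must discourage tissue from pairing with background.

1. Give empty pixels label 0 in both images. Threshold the integrated absorbance of the raw spectra, because scattering correction makes blank areas appear to absorb. For the scan, estimate the glass color, subtract it in optical density space, and select near-white pixels.

2. Bring the images to one pixel size. Cluster the remaining pixels by k-means, initially with eight spectral and ten color groups.

3. For each position, tabulate joint label frequencies and calculate MI, including label 0. Record b, the fraction empty in both images, and m, the fraction empty in only one.

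4. Choose the highest restricted mutual information, RMI = MI + m·log(1−α) + b·log(1 + αm/b). This is the essential change. Start at α = 0.25, which costs at most about 0.42m bits and leaves tissue pairings free. Keep one logarithm base, and take the last term as zero if b = 0.

5. If rotation or scaling makes the search slow, start on a coarse grid and keep halving its spacing near high scores, leaving the images unchanged. Take the initial spacings from the peak widths of the map registered against itself.

6. Confirm that bundle interiors coincide, that m is small, and that changing α and the cluster counts leaves the location in place.

Support for this procedure comes from colon, lung, and bladder, so try it first on a stem field whose position you know. If spectral background cannot be identified, the penalty merely steers away from glass, and fields with open vessels need close inspection. Serial sections and nonlinear distortion are untested.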